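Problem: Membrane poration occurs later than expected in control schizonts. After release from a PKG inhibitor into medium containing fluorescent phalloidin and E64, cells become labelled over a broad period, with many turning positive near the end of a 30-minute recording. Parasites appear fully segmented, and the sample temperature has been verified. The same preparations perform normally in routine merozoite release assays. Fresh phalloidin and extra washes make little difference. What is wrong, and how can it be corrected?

Most likely nothing is wrong with the parasites, and E64 is slowing the events being timed. Besides blocking red cell rupture, it can delay and spread out vacuole rupture and poration, perhaps doubling the time from washout. That would explain normal release assays, which lack E64. The delay is not seen in every lab, so check by splitting one washed preparation into phalloidin medium with and without E64 and comparing vacuole rupture times.

If confirmed, measure timing without E64, keeping a separate E64 dish to ask whether poration occurs at all. Egress usually begins about 10 to 15 minutes after washout, sometimes sooner, so start filming within about 4 minutes. Count from the first inhibitor-free wash and keep handling time constant. Record a 30-minute pilot and adjust the window from that, allowing 60 minutes with E64.

Collect DIC or brightfield alongside fluorescence, and score vacuole rupture and phalloidin entry separately. Without E64, poration precedes red cell rupture by only seconds, so use fast frames or report rupture time as its upper bound. Tighter synchronisation, to a 1 to 2 hour invasion window, should narrow any remaining spread.

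If cells without E64 still lag behind a release assay sampled at matching times, suspect illumination. At 30 minutes, compare the filmed field with an unexposed one in the same dish. More egress in the unexposed field indicates photodamage. Reduce laser power, use a single plane and preferably a far-red conjugate, and take fluorescence only every 30 to 60 seconds when not timing poration itself.

If the whole dish is slow, check the medium. Bicarbonate-buffered RPMI turns alkaline in air, so use fresh, prewarmed medium with 25 mM HEPES and either supply 5% CO2 or seal the chamber. Then check the other additives by comparing vacuole rupture in plain medium and phalloidin alone. Keep total solvent below about 0.5%, and dry down methanol stocks of phalloidin. For the E64 dish, use fresh stock and titrate between 10 and 50 µM.

If timing remains broad, use the interval from vacuole rupture to phalloidin entry without E64 as the readout, with controls in every session. Keep cells that are still intact and negative at the end as censored observations, because dropping them makes slow samples look faster. Likewise, record those already ruptured in the first frame as rupturing at or before that time.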